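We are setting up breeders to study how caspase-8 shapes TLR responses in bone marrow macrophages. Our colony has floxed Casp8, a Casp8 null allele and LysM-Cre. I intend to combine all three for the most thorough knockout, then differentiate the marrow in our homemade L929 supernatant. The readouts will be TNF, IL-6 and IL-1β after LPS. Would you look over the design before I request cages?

Leave the null allele out. Breed Casp8 flox/flox LysM-Cre donors, with Cre-negative flox/flox siblings as controls. Young myeloid progenitors depend on caspase-8, so a design needing only one excision may kill them and enrich for undeleted cells. Two floxed copies may postpone complete loss to a safer stage.

Also swap the L929 supernatant, whose M-CSF content varies, for 100 ng/mL recombinant M-CSF. Add it to DMEM containing 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate and antibiotics.

On day 6, seed 1.75 million cells per well in six-well plates. Give 10 ng/mL LPS the next day, and collect at 3, 6 and 12 hours. Measure LDH too, because deficient cells die more even at rest.

You should not need to block necroptosis during growth, and continuous blockade suppresses much of the cytokine phenotype. Reserve 30 µM necrostatin-1 for parallel wells at stimulation.

This combination has not been dissected experimentally, and success differs among labs. Check yield, deletion PCR and a caspase-8 blot on your first macrophages before expanding the colony.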